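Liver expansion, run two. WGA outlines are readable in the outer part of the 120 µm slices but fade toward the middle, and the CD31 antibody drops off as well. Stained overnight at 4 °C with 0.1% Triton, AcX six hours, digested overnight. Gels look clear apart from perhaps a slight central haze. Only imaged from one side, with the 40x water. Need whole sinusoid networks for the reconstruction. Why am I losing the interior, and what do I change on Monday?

My best bet is poor stain penetration. Overnight in the cold with 0.1% Triton is too little for 120 µm of liver, and WGA gets used up by the outer layers.

Before Monday, cut a strip from an existing gel, lay it on its side and image the cut face. Two bright surfaces with a dark core point to staining or processing. Even signal means the problem is optical, since you're imaging through nearly 500 µm at 4x. Add DAPI too, because undistorted, evenly expanded central nuclei argue against poor gelation or digestion.

- For penetration, permeabilize overnight in 0.5% Triton. Stain with rocking at room temperature, allowing three days for the primary and two for the secondary and WGA, in generous volumes with azide. Check a cut face before gelling.
- For optical loss, set the correction collar, check the working distance, and ramp laser power with depth or image from both sides.
- For a hazy or distorted core, trim excess gel and digest for 24 to 48 hours at 37 °C with fresh enzyme. Give the gelling solution 45 minutes on ice with 4-hydroxy-TEMPO, and extend AcX to overnight.

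On Monday I'd change the staining and run a 60 µm slice alongside as a fallback. If the core stays dark, perfusing fixable tomato lectin in the next animals labels vessels from within.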